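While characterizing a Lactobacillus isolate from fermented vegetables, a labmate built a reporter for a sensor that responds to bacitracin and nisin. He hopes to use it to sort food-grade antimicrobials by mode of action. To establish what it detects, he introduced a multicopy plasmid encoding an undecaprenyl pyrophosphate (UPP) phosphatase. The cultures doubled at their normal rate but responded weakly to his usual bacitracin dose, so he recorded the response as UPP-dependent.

Draining a target and watching the signal fall is the customary test, but it cannot separate target dependence from general dampening. An overproduced enzyme can cut output roughly in half even in thriving cultures, including the output for drugs that bind something else.

He should look for a drug-specific change in sensitivity. I would add a knockout of the main UPP phosphatase, since surplus target may show this more clearly, along with a complemented strain. Each strain needs full subinhibitory curves, including zero drug, for bacitracin and for the lipid II binder nisin. A related sensor should be tested too.

After inspecting raw maxima, he should normalize each curve to its own range and fit y = 100/(1 + (EC50/dose)^h), where h is steepness and EC50 is the half-maximal dose. An F test then compares common and separate EC50 values. His label is justified if bacitracin's EC50 shifts while the controls hold still. Until then, the record should read "inconclusive."

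Reports from different labs disagree, so he should verify the pattern in independent clones of this isolate.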